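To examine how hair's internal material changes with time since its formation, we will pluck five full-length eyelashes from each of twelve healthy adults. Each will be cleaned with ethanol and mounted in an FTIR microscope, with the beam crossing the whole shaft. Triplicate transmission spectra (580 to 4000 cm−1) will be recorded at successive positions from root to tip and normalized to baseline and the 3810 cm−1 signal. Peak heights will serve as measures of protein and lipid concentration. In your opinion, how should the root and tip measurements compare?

An eyelash forms tip first. The follicle initially makes a fine point, then a progressively thicker shaft, and the keratinized material spends the following months exposed to tears, light and washing. Some lipid loss and oxidation are plausible, but should be modest through the bulk, and brief ethanol cleaning mainly affects the surface.

Geometry matters much more. Absorbance depends on concentration multiplied by path length, and a lash narrows from roughly 100 µm near its base to 20 µm or less near its tip. That severalfold change far exceeds likely chemical ageing. Light passing around the narrow tip lowers apparent absorbance further.

Normalization would help only if the reference scaled with thickness. However, 3810 cm−1 lies outside keratin's substantial absorption bands and mostly reflects baseline and scattering. The strongest amide bands will also saturate near the root, distorting even lipid-to-protein ratios.

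The tip should therefore show weaker protein and lipid absorption than the root, mainly because it is thinner, and normalization may distort that trend unpredictably. The difference cannot be read as a concentration change with age. Testing that requires sections of equal thickness, or ratios of unsaturated bands with local diameter measured and the aperture kept within the shaft.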